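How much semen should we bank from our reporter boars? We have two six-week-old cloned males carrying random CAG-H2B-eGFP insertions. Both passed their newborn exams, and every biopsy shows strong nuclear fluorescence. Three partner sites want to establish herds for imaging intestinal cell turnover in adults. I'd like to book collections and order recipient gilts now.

The usual approach is to multiply the litters wanted by doses per litter, but that assumes the line stays healthy. CAG-H2B-eGFP pigs can develop tremor, ataxia and hind limb lameness requiring euthanasia at three to five months, before routine semen collection. Offspring can be affected too, so banking would not solve it. Overexpression is the likely cause, though unproven.

Hold the orders and have your veterinarian track gait, examining brain, spinal cord and muscle from any affected boar.

Meanwhile, start replacement founders. Use Cas9 and a promoterless circular donor with roughly 1 kb arms to place an internal ribosome entry site plus porcine H2B-eGFP in ACTB's 3′ untranslated region, preserving actin and its polyadenylation signal. Sort fibroblasts without drug selection, confirm both junctions and a wild-type allele, and clone uniformly fluorescent heterozygous colonies. You lose about half the brightness and can still image chromosomes easily.

Distribute once founders and progeny remain sound well past five months. With wild-type gilts, doses needed ≈ 2 × carriers wanted × doses per mating ÷ (farrowing rate × piglets weaned per litter), plus a reserve.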